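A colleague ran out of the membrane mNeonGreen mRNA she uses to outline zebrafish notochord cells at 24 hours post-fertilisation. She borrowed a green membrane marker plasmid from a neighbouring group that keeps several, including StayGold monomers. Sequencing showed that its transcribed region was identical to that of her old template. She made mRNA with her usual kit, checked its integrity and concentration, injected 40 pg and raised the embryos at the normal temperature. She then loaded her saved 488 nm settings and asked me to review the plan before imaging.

Her saved settings are the right choice. Laser power needs reconsidering when the fluorescent protein changes, because brightness in a cuvette does not tell you how much working protein an embryo will contain. With membrane-targeted, codon-optimised mRNA at this age, mStayGold is no brighter than mNeonGreen at 488 nm, StayGold-E138D is roughly half as bright, and mBaoJin is dimmer too. They offer photostability, and anyone adopting one should set power from green intensity normalised to co-injected mScarlet3. Even a cautious estimate from purified protein could leave that person with half the power required.

Here the sequencing settles the matter. The borrowed plasmid produces the same transcript, so the protein, targeting tag, codons and untranslated regions are all unchanged. Dose, stage and temperature also match her earlier work. There is no new fluorophore whose brightness needs predicting, and a calibration would only compare mNeonGreen with itself.

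I told her to use her established power, glance at the first image for clipped pixels as she always does, and collect her data.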